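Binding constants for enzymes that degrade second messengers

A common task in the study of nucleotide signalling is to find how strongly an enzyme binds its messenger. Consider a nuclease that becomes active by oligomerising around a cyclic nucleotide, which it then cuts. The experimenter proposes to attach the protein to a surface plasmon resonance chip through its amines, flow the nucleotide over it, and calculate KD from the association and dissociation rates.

The telling detail is that this enzyme needs partners to cut its ligand, and a crowded chip places partners close together. In the CalpL nuclease of Sulfurihydrogenibium, densely coupled molecules assemble and cleave bound cyclic tetra-adenylate. A 1:1 model mistakes the loss of products for dissociation, so the KD comes out some 50 times too high. For other enzymes of this kind the effect is untested, and a value from a single surface is unchecked rather than wrong.

The default design is therefore a density series. Prepare six surfaces, halving the protein concentration from 1000 to 31.25 nM in pH 5 acetate. On each, measure the natural ligand and an analogue shown by HPLC to resist cleavage. Double-reference, fit 1:1, and graph KD against the amount immobilised.

Where neighbours are causing cleavage, the natural ligand's KD falls towards a steady analogue value as the surface thins. Accept the weaker signal, continue diluting until the natural ligand's KD is constant, and quote that value and the analogue's KD together.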